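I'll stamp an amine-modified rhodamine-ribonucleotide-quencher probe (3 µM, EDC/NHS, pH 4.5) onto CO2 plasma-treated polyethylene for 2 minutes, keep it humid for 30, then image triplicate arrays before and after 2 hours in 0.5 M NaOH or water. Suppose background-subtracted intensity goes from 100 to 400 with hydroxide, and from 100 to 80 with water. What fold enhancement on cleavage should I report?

Your hydroxide arrays brighten fourfold, but that change combines dequenching with any loss of fluorophore. Coupling to an amine is slow at pH 4.5, so after about half an hour some probe may be merely adsorbed, contributing to the first image and then washing away. Your water arrays put a size on this: wash-off, bleaching and handling together cost about 20%. That is modest, cannot account for the increase, and is what your control is there to correct. Uncleaved arrays would be expected to finish at 80, so that is the appropriate comparison for 400.

The remaining question is whether hydroxide removes more probe than water does. It may, since alkali can loosen adsorbed oligonucleotide and oxidised surface material. Extra loss would make you underestimate the enhancement per retained molecule. For illustration, 60% retention would imply about 6.7-fold. Your data cannot measure that, so it limits any claim about the probe's intrinsic dequenching, but it leaves the measured response of the arrays intact. Do image both sets after rinsing into the same neutral conditions, so that their fluorescence is comparable.

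I would report an approximately fivefold enhancement relative to the water control, calculated as (400/100)/(80/100), and give the raw fourfold rise and the 20% fall in water alongside it. Describe it as the apparent enhancement on the surface, noting that the correction assumes equal probe loss in both liquids and is probably conservative.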